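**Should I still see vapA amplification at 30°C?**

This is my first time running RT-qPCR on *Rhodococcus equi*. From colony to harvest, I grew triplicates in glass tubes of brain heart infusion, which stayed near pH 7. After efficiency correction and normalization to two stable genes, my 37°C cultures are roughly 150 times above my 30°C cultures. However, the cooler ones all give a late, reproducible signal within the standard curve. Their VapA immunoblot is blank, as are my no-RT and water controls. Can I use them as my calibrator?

**Best answer:** Yes. A little measurable transcript with no detectable protein is what a good 30°C culture should give. Repression is rarely absolute, and PCR detects very small amounts.

The time to distrust this kind of calibrator is when the cells have grown in plastic, particularly if the temperature contrast has collapsed to a few fold. Some lots of plasticware activate vapA despite the low temperature. Yours were in glass from colony to harvest, so that cause is absent, and your contrast is of the expected order, around a hundredfold. The clean controls also argue against DNA carryover or contaminated reagents.

Carry on with your usual calculation. For each gene, raise its amplification factor to the power (mean 30°C Cq − sample Cq), then divide the vapA value by the geometric mean of the two reference values. Keep those late Cq values as real measurements, and report the spread among your independent cultures. Use that spread to begin setting limits for later runs. You have no reason to change the broth or the tubes.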